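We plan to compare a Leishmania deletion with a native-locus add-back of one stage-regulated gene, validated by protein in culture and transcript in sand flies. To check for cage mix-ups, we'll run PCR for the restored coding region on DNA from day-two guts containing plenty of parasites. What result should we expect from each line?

Your validation stops short of showing the finished product in the insect, and intermediate signs can exaggerate success. In assays of the protein ring cohesin, for example, DNA held by an unfinished complex gets counted as fully loaded. An add-back like yours can pass both checks while lacking detectable protein in flies, so that failed rescue is misread as the gene being insufficient.

That may well happen in your line, but it can only distort a conclusion that depends on expression. You are asking about identity, and the DNA template is there whether or not it yields protein. Expect the band from add-back guts and none from deletion guts, and go ahead with your ordinary PCR controls.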